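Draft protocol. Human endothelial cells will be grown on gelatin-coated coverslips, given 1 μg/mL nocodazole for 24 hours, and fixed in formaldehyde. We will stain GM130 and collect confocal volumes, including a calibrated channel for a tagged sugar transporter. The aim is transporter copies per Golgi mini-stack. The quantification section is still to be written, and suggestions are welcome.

Comments. The unit you want is never seen directly. When joined copies look like one, a measurement finds too few and assigns too much to each. In DNA cloning, a circle can hold two vector copies and two unrelated inserts, yet short-read assembly collapses the copies, suggesting one vector carrying everything.

Here a spot could conceal two stacks, inflating copies per stack. Roughly half the objects can be dimers after this treatment, a 1.5-fold overestimate. Reports conflict, so establish your own fraction.

1. Segment deconvolved GM130 images, keeping touching pairs whole.
2. Record each object's long axis and background-subtracted transporter signal.
3. Establish the single-stack length, starting from 0.6 μm, and confirm some pairs by electron microscopy.
4. Divide each object's length by that value and round, with a minimum of one.
5. Check that dimers carry about twice the signal of singles. If not, report the classes separately.
6. Divide summed copies by summed stacks for each cell, and state the dimer fraction.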